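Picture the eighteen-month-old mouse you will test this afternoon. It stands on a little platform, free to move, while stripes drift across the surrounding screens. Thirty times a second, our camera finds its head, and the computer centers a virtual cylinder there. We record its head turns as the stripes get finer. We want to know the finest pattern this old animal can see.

Your instinct is to make that cylinder keep up. Resist it. When it snaps into place, stripes balloon on one side, as though something were rushing in. The mouse starts, the cylinder chases it, and the mouse starts again. So center it on the average of the last twenty positions, leaving rotation and scored angles alone. Twenty is only a working guess from limited experience. Watch head and center traces from live animals, stretch the window until that chase disappears, and then keep it the same for every mouse.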